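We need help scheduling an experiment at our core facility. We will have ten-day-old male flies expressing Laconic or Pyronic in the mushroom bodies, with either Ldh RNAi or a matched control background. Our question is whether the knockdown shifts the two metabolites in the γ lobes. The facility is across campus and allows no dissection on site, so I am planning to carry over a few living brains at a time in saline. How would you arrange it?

Your question asks only for a difference between genotypes, so the brains do not have to arrive alive. Both sensors go on reporting such differences in adult male mushroom bodies after a short cold fixation. Ferrying living tissue would add trips and uneven delays.

At your own bench, dissect in PBS, fix for 40 minutes in ice-cold 4% paraformaldehyde, and mount. Alternate genotypes as you work and give them exactly the same treatment.

At the core, use the 458 nm line with three simultaneous windows: 480–500 nm for CFP, 525–545 nm for YFP and 595–615 nm for autofluorescence. Apply linear unmixing to remove background and autofluorescence, then take mean YFP/CFP from one 1 μm slice where each lobe is widest.

Ldh knockdown raises the Laconic ratio and lowers the Pyronic ratio in γ lobes, meaning less lactate and more pyruvate. The Ldh-poor α lobes show no detectable change, which, with those opposite shifts, argues against a uniform optical artifact.

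Book a session for the day you dissect, bring all four groups on slides, and present the results as relative differences in fixed tissue.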